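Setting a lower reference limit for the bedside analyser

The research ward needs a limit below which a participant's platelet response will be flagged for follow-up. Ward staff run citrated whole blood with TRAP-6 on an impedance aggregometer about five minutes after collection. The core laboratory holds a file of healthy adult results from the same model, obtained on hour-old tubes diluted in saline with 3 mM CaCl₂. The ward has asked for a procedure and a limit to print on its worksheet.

The ward tests blood at five minutes, whereas the reference file describes blood that has rested for an hour. With calcium in the diluent, expect fresh blood to read about 30% lower than rested blood. Copying the core laboratory's recipe and limit would therefore risk flagging many healthy people.

1. Settle the ward's delay before anything else. If staff can wait an hour, match the core laboratory's conditions and verify its limit. Testing at 30–120 minutes with calcium is the preferred routine, because calcium does help rested samples.

2. If five minutes is essential, dilute blood from 109 mM citrate tubes in plain 154 mM NaCl (9.0 g/L). The TRAP response in saline needs no rest and appears to exceed the calcium response this early.

3. Keep the assay identical for everyone, so that handling does not widen the range. Incubate 300 µL of blood in 300 µL of warm diluent at 37 °C for three minutes. Start the reaction with 20 µL of 1 mM TRAP-6 (32 µM final), and take the six-minute area under the curve.

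4. Confirm the diluent locally, because the supporting evidence is narrow. Divide samples from several healthy donors between both diluents at the ward's actual delay and at 30 minutes. Examine the mean paired difference and its confidence interval at each time. Nobody knows where between those times the advantage switches.

5. Collect new healthy reference values under the chosen conditions, and take the 2.5th percentile as the lower limit. Do not rescale the old file, since an approximate average shift cannot locate the tail of a distribution.

6. Print the tube, diluent, agonist and delay beside the limit, and log every sample's delay. The limit holds only under those conditions. It does not cover ADP, which needs a 30-minute rest with either diluent.

7. Validate separately for people with antiplatelet treatment, platelet disorders or low counts, whose blood may behave differently. Apply any established clinical threshold only under its original conditions.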